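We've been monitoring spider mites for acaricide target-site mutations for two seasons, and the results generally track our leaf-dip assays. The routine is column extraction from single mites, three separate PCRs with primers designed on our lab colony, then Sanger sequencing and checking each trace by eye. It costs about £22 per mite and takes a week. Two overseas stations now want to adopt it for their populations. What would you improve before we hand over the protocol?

I'd first make sure the primers work on their mites. Primers designed on one colony can miss divergent alleles, so a resistant heterozygote may read as a clean susceptible homozygote. Check the binding sites against public sequences, then test 20 to 30 mites per region with both your primers and an independent flanking pair. Move any primer that sits on a polymorphism, and confirm species with COI or ITS2.

Have both stations run leaf-dip assays alongside genotyping for the first season and periodically afterwards. Their populations may have other mutations or metabolic resistance, so your correlation may not hold.

For cost and speed, replace the columns with a crude lysate. Crush each mite in about 20 µl of PCR-compatible buffer with 0.2 mg/ml proteinase K, incubate at 56°C for 30 minutes, inactivate at 95°C for 10, and use 1 to 2 µl per PCR. Compare it with columns before switching. Specify adult females, since males are haploid, and automate trace calling with something like Tracy, reviewing only ambiguous calls.

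I'd keep Sanger for modest numbers because it reveals new variants. For hundreds of mites, multiplexed amplicon sequencing is usually cheaper, especially on pools if you only need allele frequencies. Send susceptible, resistant and heterozygous control DNA, and have each station type a blinded panel before reporting results.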